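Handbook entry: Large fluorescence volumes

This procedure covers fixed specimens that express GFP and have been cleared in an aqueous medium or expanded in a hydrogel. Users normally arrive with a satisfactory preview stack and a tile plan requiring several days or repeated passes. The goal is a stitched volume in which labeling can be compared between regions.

The customary precautions are a GFP-compatible medium and gentle illumination, but GFP still bleaches and also fades while waiting at room temperature. Acquisition order can then pass for biology.

1. Add 1 g EDTP (Quadrol, a different compound from EDTA) per 99 g of medium. This brightens cleared tissue by roughly 40% and slows signal loss. Stay at 1%, because much higher doses alter tissue size.
2. Measure refractive index and pH, since the additive is alkaline and may shift both.
3. Equilibrate at 25 °C in darkness so that it penetrates. Allow an hour for 200 µm slices. A day is an untested starting point for millimeter slabs.
4. Include 1% in the mounting gel and bath, or it will wash out. For expanded specimens, add it to the expansion and imaging water and measure the expansion factor.
5. Rehearse the schedule on treated, untreated and pH-matched slices, because support for multiday protection is largely qualitative.
6. Keep exposure low and revisit the first tile afterward, since some loss remains possible.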